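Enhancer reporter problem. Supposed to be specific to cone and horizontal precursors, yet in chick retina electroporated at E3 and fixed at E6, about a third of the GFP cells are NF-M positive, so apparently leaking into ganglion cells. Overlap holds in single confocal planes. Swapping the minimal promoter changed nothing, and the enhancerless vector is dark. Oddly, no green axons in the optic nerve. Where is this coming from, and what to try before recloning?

The likeliest source is the marker, so hold off on recloning. In early chick retina, NF-M is transiently expressed by young neurons other than ganglion cells, and your cone and horizontal precursors could well be positive at E6. The dark optic nerve supports this, because many ganglion cells have sent axons into it by then. Your controls already argue against optical overlap and a leaky backbone.

The quickest test is to stain spare sections for GFP and Brn3a, with visinin or Otx2 for the cone lineage and Lim1 or Prox1 for horizontal cells on neighboring slides. Include NF-M where antibody hosts allow, and score about 100 GFP cells in each of three retinas. Avoid relying on Islet1 or HuC/D, since both also label horizontal cells. Position can mislead too, because horizontal precursors migrate toward the vitreal side before moving back.

There are three plausible outcomes, in order of likelihood:

- If the cells lack Brn3a and carry cone or horizontal markers, the reporter is behaving, and you only need to drop NF-M as your ganglion cell marker.
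- If a few dim cells are Brn3a positive, GFP has probably persisted from progenitors that briefly used the enhancer. In situ hybridization for GFP RNA will separate current activity from inherited protein.
- If many bright cells are Brn3a positive, the activity may really be ectopic. Lower the plasmid concentration two- to fourfold, since high copy number can weaken specificity, and try a longer enhancer fragment only if that fails.

In the next batch, coelectroporate CAG-mCherry at about 0.5 µg/µl and amplify the green channel with anti-GFP. Red axons without green ones show that you hit ganglion cells and the enhancer stayed off, which also covers cells that Brn3a misses. This assumes your GFP is cytoplasmic or membrane bound, as nuclear GFP wouldn't show axons anyway. Let a few embryos run to E8 to E10, when the layers make identities easier to read.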